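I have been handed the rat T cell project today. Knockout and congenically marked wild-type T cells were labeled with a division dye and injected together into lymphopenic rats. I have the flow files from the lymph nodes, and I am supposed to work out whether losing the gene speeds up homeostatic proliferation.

These cells share limited cytokines, so the knockouts could look fast by slowing their neighbors. Subtracting a control gap would still leave that ambiguity. I need parallel rats given wild-type littermate cells plus the same reference preparation. Using each population's highly divided fraction, I will compare knockout with littermate cells, then reference with reference across groups, with confidence intervals across rats. Any reference decline is a part of the gap I cannot call knockout acceleration. The precedent is only one mouse B cell receptor, so I will check whether any shift repeats.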